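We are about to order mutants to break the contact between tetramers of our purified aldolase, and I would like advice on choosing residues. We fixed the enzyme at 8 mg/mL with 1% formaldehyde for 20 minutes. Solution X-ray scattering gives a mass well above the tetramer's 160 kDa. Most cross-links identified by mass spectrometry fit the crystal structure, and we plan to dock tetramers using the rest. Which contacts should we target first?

Cross-links record whichever residues meet during the reaction, including those brought together by the treatment itself. Purified proteins can aggregate within 10 minutes in 1% formaldehyde, which could explain both your extra mass and your leftover links. Most links can still fit a crystal structure after such damage, so hold the mutant order until you know the interface exists.

Collect scattering from unfixed enzyme. Alongside it, react aliquots with fresh 1 mM BS³ in amine-free buffer, pH 7.4, for 10, 30 and 60 minutes, then add Tris, pH 8, to 50 mM. That dose is a twentyfold excess over tetramer (1 mM × 160 kDa ÷ 8 mg/mL). BS³ tends to preserve shape at 1-10 mM over this period, though the evidence spans few proteins.

Take the earliest sample that shows adequate linkage on a denaturing gel and matches the unfixed curve after background subtraction, particularly below q = 0.5 nm⁻¹. Dock with its links only if the unfixed enzyme also associates beyond tetramers. Otherwise, you have no demonstrated contact to mutate.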